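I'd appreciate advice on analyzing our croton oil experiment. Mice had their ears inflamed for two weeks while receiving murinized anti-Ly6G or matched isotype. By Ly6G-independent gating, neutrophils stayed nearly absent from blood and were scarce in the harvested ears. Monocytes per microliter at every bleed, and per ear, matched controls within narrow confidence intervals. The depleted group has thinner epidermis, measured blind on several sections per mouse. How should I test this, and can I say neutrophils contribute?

Go ahead with the ordinary comparison. Murinized anti-Ly6G complicates interpretation when it drives monocytes up, because two inflammatory populations have then changed together. Your absolute monocyte counts are stable in both blood and ear, so that concern calls for no second regimen. Average the sections to obtain one thickness per mouse, compare the groups with Welch's t-test, and plot the individual animals alongside the mean difference and its 95% confidence interval. If the interval supports a reduction, report that neutrophils contribute to epidermal thickening in this model.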